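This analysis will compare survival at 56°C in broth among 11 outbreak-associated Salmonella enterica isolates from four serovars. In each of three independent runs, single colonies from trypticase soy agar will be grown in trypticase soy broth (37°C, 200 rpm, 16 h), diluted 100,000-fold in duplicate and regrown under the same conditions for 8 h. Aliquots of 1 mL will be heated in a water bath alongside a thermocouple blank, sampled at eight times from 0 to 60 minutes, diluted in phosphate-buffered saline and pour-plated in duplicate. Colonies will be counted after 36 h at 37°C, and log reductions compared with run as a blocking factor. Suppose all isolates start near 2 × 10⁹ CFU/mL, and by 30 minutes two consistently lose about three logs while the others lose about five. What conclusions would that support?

Losses of three and five logs represent a roughly 100-fold difference in surviving fraction, far beyond plating error. The remaining counts, about 2 × 10⁶ and 2 × 10⁴ CFU/mL, are both readily measured.

Stationary-phase cells tolerate heat better than growing cells, so could unequal growth rates explain the gap? The sensitive isolates would have to be still growing exponentially at harvest. Recovering from the dilution takes about 17 doublings, or roughly six to seven hours, and every isolate has reached about 2 × 10⁹ CFU/mL, near the plateau for this broth. An isolate lagging substantially would have a lower starting count, so growth phase is an unlikely explanation.

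A difference that holds across the three runs will therefore support the conclusion that these two isolates are more heat tolerant at 56°C in broth than the other nine. If the curves are approximately log-linear, their D-values are about 10 minutes, against 6 minutes for the rest. The conclusion applies to these isolates under the tested conditions.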